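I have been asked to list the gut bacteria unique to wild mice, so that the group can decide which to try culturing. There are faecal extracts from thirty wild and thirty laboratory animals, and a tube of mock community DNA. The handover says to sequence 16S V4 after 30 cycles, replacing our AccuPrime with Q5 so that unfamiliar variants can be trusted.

Q5 was picked on fidelity alone, which does not predict chimera formation. Denoising fixes most miscopied bases, but many chimeras escape callers, and we could end up trying to culture one. I will first sequence the mock and some extracts with both enzymes, at 30 cycles and fewer. After generating all two-parent chimeras of the mock references, I will calculate the percentage of mock reads at least three bases closer to a chimera than to any reference. That percentage, alongside denoised errors and yield, will decide my enzyme.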